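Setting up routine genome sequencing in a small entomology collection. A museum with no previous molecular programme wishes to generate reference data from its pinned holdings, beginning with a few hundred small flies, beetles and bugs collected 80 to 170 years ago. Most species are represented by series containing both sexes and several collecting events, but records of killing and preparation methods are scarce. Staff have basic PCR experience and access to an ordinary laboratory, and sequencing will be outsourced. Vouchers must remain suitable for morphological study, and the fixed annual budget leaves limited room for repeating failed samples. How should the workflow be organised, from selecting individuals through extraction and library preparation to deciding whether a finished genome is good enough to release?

Start with a pilot of 24 non-types spanning ages, taxa and collecting events. Photograph each, favouring the diagnostic sex. Where either sex will do, try the smaller, since bulkier individuals can give weaker libraries, possibly from decaying longer before drying. Evidence is mixed, so check by comparing sizes within collecting events in the pilot.

Extract in a dedicated room away from PCR products, including blanks. Digest whole specimens in proteinase K, purify with short-fragment silica chemistry, then rinse and remount them. Outsource single-stranded, uniquely dual-indexed libraries initially, keeping half of each extract.

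Screen one to two million reads per library for endogenous content, length and complexity, then sequence the best to 20 to 30x. Where a series fails, switch collecting events, reserving a fifth of the budget for this.

Expect fragmented assemblies. Release when barcodes agree with morphology, contamination checks pass and records link to vouchers, reporting coverage and BUSCO completeness. Weaker samples can go out as reads and mitogenomes.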